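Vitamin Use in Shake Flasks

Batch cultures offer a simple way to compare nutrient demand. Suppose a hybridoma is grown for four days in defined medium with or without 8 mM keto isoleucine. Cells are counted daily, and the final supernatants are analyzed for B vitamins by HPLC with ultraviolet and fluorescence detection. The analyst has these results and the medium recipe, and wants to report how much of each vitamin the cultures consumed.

A vitamin missing from spent medium may never have reached the cells. Millimolar keto isoleucine can deplete riboflavin in fresh medium, perhaps by half, whereas thiamine holds steady despite forming adducts. The evidence is limited, so assay each finished medium before inoculation, using standard addition, and incubate cell-free flasks alongside the cultures. Calculate consumption as the measured starting concentration minus the final concentration minus the cell-free loss. Starting from the recipe value would count chemical loss as uptake. If riboflavin differs between media, restore it before attributing growth differences to the supplement.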